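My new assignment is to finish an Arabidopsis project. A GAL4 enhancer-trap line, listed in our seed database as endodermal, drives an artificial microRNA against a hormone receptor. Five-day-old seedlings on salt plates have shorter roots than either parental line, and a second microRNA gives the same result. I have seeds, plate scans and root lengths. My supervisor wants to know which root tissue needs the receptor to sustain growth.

The word "endodermal" may describe plants of another age grown without salt. If the line also drives expression in the cortex under our conditions, both microRNAs would act there too, and their agreement would not locate the requirement. I need to count the expressing cells before naming a tissue.

I will cross in a nuclear UAS reporter and grow seedlings for five days under our exact conditions. After staining the cell walls, I will image through the root, scoring the meristem and elongation zone separately. I will assign cells to layers by position with the reporter hidden. For each layer, labeled cells divided by total cells gives coverage. Labeled endodermal cells divided by all labeled cells gives specificity.

My report will name every layer with substantial labeling, though labeling alone cannot show which one causes the short roots. If there are several, I will repeat the knockdown with similarly checked lines that separate them. Small RNAs can move between plant cells, so I will also check where the receptor is actually lost.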